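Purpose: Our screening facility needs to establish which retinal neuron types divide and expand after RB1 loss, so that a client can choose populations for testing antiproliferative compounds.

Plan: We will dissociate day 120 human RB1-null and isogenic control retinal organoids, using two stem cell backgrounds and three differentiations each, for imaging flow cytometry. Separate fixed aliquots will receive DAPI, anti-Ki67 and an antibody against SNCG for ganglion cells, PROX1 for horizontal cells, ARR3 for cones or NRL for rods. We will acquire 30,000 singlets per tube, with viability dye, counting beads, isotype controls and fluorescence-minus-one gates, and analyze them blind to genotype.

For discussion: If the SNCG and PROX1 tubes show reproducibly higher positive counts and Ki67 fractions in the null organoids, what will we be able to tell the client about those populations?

Our tubes will each report one identity marker, and we would be relying on it in a genotype that disturbs differentiation. SNCG and PROX1 are useful guides in normal retina, but even there PROX1 also appears in progenitors and some other interneurons. After RB1 loss, cone precursors are especially prone to proliferate, and they may switch on genes associated with other lineages as they lose their mature character.

Several technical explanations would be unlikely. The beads give us absolute counts, so with comparable organoid input, a population would not appear to grow merely because its neighbors died. The viability dye, staining controls and images deal with most dead cells, background and doublets. Agreement across two backgrounds and three differentiations, scored blind, would argue against a peculiar line or batch. We could be fairly confident that the increase was real.

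None of that tells us whose increase it is. A cycling cone precursor expressing SNCG would pass every control and be counted as a ganglion cell. One abnormal population could even raise the counts in several tubes, and separate aliquots would hide the overlap. A flat ARR3 result would not exclude this, because immature or dedifferentiated cones may express little ARR3. Ki67 also shows only that a cell has entered the cycle, and neurons lacking RB1 may arrest or die before dividing.

We could therefore tell the client that null organoids contain more SNCG-positive and PROX1-positive cells, with a larger share in cycle. We could not yet say that ganglion or horizontal cells divide and expand. Before they choose populations, we should stain spare aliquots with CRX for photoreceptor identity and VSX2 for progenitor or bipolar identity, in the same tubes as Ki67 and either SNCG or PROX1. We would offer ganglion or horizontal cells as provisional candidates only if the excess cycling cells lack both added markers.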